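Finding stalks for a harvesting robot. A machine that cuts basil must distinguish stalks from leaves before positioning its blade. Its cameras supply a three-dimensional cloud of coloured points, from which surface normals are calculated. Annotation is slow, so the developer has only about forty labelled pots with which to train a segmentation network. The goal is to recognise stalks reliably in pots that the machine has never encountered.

Extend the search for training noise until it includes clouds that no longer resemble basil. With height scaled to one and normals already calculated, add new, unclipped Gaussian offsets to the coordinates at every training load, altering nothing else. Test standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, then larger ones until stalk F1 on clean validation pots levels off.

Camera-sized offsets probably leave positions memorable and may do little. Shape-destroying offsets can improve F1 by roughly 0.15. That gain is not established across crops, so choose a plateau value and confirm it on unused pots.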